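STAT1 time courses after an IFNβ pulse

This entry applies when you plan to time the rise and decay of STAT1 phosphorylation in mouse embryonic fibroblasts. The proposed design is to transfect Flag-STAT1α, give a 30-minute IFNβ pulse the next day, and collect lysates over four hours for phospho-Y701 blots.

Each band combines induced phosphorylation with whatever is present at rest. Transfected STAT1 can be phosphorylated without interferon or IFNAR1, which could flatten your curve. How widely this occurs beyond one fibroblast setting is unclear, and some systems are free of it.

1. Follow endogenous STAT1 in untransfected cells if possible, because this avoids overexpression.
2. Blot total STAT1 throughout, because abundance affects the signal.
3. Test any construct in responsive cells with and without an hour of IFNβ, because background is unpredictable. Proceed only with a low baseline and clear induction.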